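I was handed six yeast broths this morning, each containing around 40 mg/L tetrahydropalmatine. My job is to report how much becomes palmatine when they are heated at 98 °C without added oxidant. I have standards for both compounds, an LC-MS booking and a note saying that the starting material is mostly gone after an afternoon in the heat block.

Ordinarily I would stop once the substrate was spent and call any shortfall degradation, but that would write off material that can still become palmatine. It probably lingers partly oxidized, and 36 hours can yield roughly quadruple what four hours does. I will therefore follow palmatine itself in replicate capped tubes at 0, 4, 12, 24, 36 and 48 hours, finishing only when widely spaced readings agree within error. For each broth, I will report plateau palmatine minus initial palmatine, divided by initial substrate, all in moles.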